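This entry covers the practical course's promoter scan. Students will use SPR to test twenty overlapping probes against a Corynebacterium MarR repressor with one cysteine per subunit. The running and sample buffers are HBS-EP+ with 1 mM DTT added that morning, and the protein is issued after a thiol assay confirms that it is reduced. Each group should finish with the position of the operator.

Both buffers already contain fresh DTT, and the protein is known to be reduced. Strong signals on every probe can arise when a cysteine-containing repressor is oxidized and screened without reductant. That does not describe this setup, so run the scan as normal.

1. Capture each probe and note its response, because the amount of DNA sets how much protein can bind.
2. Inject 10, 100 and 1,000 nM repressor in the supplied buffer. The highest concentration helps to reveal weak specific sites.
3. Allow 60 seconds each for association and dissociation at 50 µL/min. Identical timing makes the probes comparable.
4. Subtract the reference signal and read the response near the end of the injection. Subtraction removes bulk and surface contributions.
5. Calculate Rmax = captured DNA response × (dimer mass/probe mass) × 0.78, and express each response as a percentage of it. This corrects for unequal loading, assuming one dimer per probe.
6. Align neighboring positive probes, since their overlap contains the site, and record that region as the operator.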